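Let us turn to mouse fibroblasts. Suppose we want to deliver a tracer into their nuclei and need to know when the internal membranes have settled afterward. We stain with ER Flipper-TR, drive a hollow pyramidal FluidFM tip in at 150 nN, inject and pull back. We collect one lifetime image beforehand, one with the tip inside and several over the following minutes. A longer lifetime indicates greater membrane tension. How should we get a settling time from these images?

After a pyramid leaves a deeply indented nucleus, lifetime tends to climb above its indented value, in both the envelope and the ER. This happens even when nothing is injected. Slow recovery could keep a signal high, but it could not push it higher, so withdrawal probably delivers a second stress. Perhaps membrane drags on the tip, although that is untested. A decay curve started at retraction would therefore mix new loading with recovery.

Your biggest improvement is to change the probe. Take a sharpened cylinder with a 1 µm aperture and a 50° bevel. It concentrates tension at the contact site, disturbs the ER less, and leaves lifetime level or slightly lower on exit. It can also expose effects of actin disruption that pyramids conceal. If delivery requires the pyramid, run a cylinder of similar stiffness beside it.

Next, step through a range of forces, approaching at 1 µm/s. Cylinders should puncture at around 10–50 nN and pyramids at 50–100 nN. Count 150 nN as penetrating.

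Fix the hold time and retraction speed. With frames of 18–40 seconds, image before contact, throughout the hold, straight after exit and about five minutes later, adding frames to follow the settling. Outline the envelope, ER and contact site separately. Fit a two-exponential reconvolution, fixing the short component within each image, and keep the long one.

Now make two subtractions for every cell and region. Indented minus baseline gives loading. First after retraction minus last in contact gives withdrawal. If the second is positive, do not fit it as passive relaxation. Ask whether it exceeds drift in untouched cells and creep in cells kept indented equally long.

Remember that the dye senses lipid packing, so it cannot prove a mechanical cause. The evidence is also thin and comes from one human line. Pilot the rise's direction, size and duration in your fibroblasts.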